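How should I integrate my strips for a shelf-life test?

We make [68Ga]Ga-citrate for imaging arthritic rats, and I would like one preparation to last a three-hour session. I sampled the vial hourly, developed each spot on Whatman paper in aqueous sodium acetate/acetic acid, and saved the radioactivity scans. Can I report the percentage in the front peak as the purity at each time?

Best answer: Free gallium can give two peaks under those conditions, near Rf 0.2 and 0.95. The second lies beneath gallium citrate, so your percentages could be too high however you integrate. Repeat the time course with your buffer on iTLC-SG, where free gallium stays around 0.1 and citrate reaches 0.9. Divide product counts by total counts, correcting for background and decay. At each time, also develop an iTLC-SG strip in acid-citrate-dextrose, which leaves colloid at the origin. Labs report mixed results, so first confirm that generator eluate alone leaves your product region empty.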